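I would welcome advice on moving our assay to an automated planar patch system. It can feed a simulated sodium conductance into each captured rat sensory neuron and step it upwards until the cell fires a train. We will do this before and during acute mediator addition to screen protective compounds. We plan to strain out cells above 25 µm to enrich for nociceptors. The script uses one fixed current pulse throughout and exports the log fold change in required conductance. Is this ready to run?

The straining step would discard your most informative cells. Whatever instrument records them, small neurons begin near the switch to repetitive firing. Medium–large neurons have much further to travel, and their absolute shift can be several times greater.

1. Keep the fraction above 30 µm and check that your chips capture it. Accept transiently spiking cells that added conductance can convert.
2. Replace the fixed pulse, which measures a different property. From −65 mV, have the script search for rheobase with two-second steps at each conductance, both before and during mediators. Save the first conductance that gives four or more spikes there, divided by capacitance.
3. Export the before-minus-during difference. Assign a threshold of zero when mediators suffice alone, because a logarithm would turn these wells into errors. Compare compounds with vehicle, allowing for starting values.
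4. Run vehicle plates for both size fractions, plus wells without mediators to measure drift. The size effect comes from limited data and needs confirming on your platform.

Compounds whose targets occur only in small neurons will need those cells, with more wells or a different readout.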